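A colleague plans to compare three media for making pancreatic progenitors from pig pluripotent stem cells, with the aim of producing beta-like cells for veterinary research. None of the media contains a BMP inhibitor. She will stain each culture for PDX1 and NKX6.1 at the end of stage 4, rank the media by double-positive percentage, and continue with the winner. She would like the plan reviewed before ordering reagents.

These percentages come from counting every cell with both proteins, whatever else it expresses. In at least one human protocol lacking BMP inhibition, such cells also express intestinal CDX2 and yield very few beta-like cells, so her winner could be unproductive. She should measure the CDX2+ share of PDX1+/NKX6.1+ cells and induce sister wells from all three media. Where co-expression is high and induction poor, she should test 50 ng/mL Noggin throughout stages 2–4 beside the unmodified medium. Low CDX2 cannot guarantee success, so she should rank the media by C-peptide+/NKX6.1+ yield.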